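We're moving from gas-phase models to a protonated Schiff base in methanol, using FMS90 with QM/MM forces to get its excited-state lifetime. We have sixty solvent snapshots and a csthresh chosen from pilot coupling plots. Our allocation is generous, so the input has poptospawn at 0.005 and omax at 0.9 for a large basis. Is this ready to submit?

One of your generous settings is consulted twice, once as a lower bound and once as an upper bound. Any filter built that way becomes stricter at one stage whenever you ease it at the other, and it may pass very little at either extreme.

That setting is omax. At 0.9 you tolerate near-duplicates, but you also refuse any child that isn't almost a copy of its parent. In a simple conical-intersection model this loses useful spawns and delays decay. I can only suspect the same for your solvated chromophore, but you could end up crediting methanol with a long lifetime that came from the input file.

Change it before submitting. FMS90 requires parent-child overlap above omax at spawning, then overlap with existing functions below omax after back-propagation, so raising it doesn't converge the basis. Going to 0.1 risks the same slowing through the second test. Set it to 0.5, and repeat a handful of identical snapshots at 0.4 and 0.6, since that range is empirical. If the populations agree, launch all sixty. If they differ, first count accepted spawns and find which test rejects the rest.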